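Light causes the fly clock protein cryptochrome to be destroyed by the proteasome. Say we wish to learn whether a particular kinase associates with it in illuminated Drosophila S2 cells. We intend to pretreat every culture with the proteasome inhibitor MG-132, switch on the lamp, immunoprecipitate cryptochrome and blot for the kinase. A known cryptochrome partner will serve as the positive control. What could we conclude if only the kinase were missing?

Write the kinase signal as S = b + kBf. Here b is background, k is detection sensitivity, B is recovered cryptochrome, and f is kinase recovered per unit of cryptochrome.

Protecting cryptochrome raises B, but S still falls if f drops by a larger factor. The positive control has its own f, so it cannot exclude that outcome. In sterol-treated SV-589 human fibroblasts, MG-132 preserves HMG CoA reductase and brings down more of its partner Insig-1, yet less of its partner UBIAD1. Should the fly kinase behave like UBIAD1, our design would understate its binding.

We must therefore vary the inhibitor. Illuminate equal numbers of cells with and without MG-132, and harvest together, after time for binding but while cryptochrome remains. Blot inputs and precipitates for both proteins, estimating b from control IgG.

Compare S − b directly. Dividing by B misleads, because extra cryptochrome alone can shrink that ratio.

If neither condition shows kinase despite good cryptochrome recovery, report it undetected in both. If the signal holds or rises with MG-132, keep the drug. If it reproducibly falls, omit the drug and retest earlier negatives.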